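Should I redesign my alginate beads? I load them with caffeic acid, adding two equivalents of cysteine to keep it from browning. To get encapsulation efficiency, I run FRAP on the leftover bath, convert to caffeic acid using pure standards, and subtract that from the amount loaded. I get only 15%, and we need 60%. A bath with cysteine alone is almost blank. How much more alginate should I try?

Remeasure the bath first. Twofold cysteine can inflate caffeic acid's FRAP signal nearly fivefold despite barely responding alone, so your beads may already pass.

Before the reagent, add about 2.5 moles of mercury(II) acetate per mole of cysteine. If the bath's cysteine content is unknown, vary the dose and use the plateau where it stays clear. Mercury is highly toxic, so arrange hazardous-waste collection.

The inflation factor is too poorly established to divide by. Check that masking spares the blank and restores a mixed standard to within about 10% of caffeic acid alone, then recalculate efficiency.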